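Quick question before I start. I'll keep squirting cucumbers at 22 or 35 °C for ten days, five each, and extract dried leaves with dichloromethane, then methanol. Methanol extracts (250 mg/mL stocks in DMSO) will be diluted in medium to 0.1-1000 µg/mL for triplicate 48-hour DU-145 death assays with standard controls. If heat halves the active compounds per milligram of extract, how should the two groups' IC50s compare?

Let's start with what the horizontal axis measures, which is micrograms of total extract per millilitre. The cells respond to the active compounds within that mass. If each milligram carries half as much of the same active mixture, we need twice as much extract to deliver the same dose.

Before trusting that, we should ask whether the DMSO could be doing the killing. Our top dose is 1 mg/mL from a 250 mg/mL stock, a 250-fold dilution, so we have 0.4% DMSO. At 100 µg/mL we have only 0.04%. To set the IC50, the solvent would have to kill a substantial share of the cells, and over 48 hours that generally takes concentrations of roughly a few percent. DU-145 cells should tolerate 0.4% with little effect, and the vehicle control will show any small contribution, so the solvent is unlikely to distort our comparison.

We might also wonder about the dichloromethane step, since it will remove much of the less polar cucurbitacins and leave the methanol extract richer in glycosides and other polar compounds. That limits what we can say about the whole leaf. But both groups go through the same extraction, and our assumed halving is already per milligram of the extract being tested, so it doesn't alter the ratio.

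So we expect the 35 °C group's IC50 to be about twice that of the 22 °C group, meaning the extract is half as potent. If the cooler plants gave 50 µg/mL, for example, the heated plants would give about 100 µg/mL. On a log axis, we would draw the same curve shifted right by 0.3 units, and we can measure that shift as long as both curves cross their midpoints within the tested range.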